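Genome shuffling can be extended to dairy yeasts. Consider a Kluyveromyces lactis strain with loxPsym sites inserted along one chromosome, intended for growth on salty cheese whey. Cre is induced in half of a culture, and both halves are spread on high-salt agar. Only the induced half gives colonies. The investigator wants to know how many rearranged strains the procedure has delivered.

The colony count cannot supply that number. The empty plate shows that growth required induction, but it does not measure background among induced cells. Recombination kills or slows many cells, favoring those that escape it, so most survivors may be unrearranged. This expectation rests on limited evidence from Saccharomyces and needs checking in another species.

Select for Cre activity and salt tolerance together. In a host requiring uracil and leucine, place URA3 and LEU2 convergently, without start codons, between oppositely oriented wild-type loxP sites, behind one promoter and start codon. Inversion makes cells heritably Leu+. Choose the induction length by following switching and viability, then plate without leucine at a salt concentration that just stops the parent.

Because switching records only Cre activity, genotype random colonies by PCR across loxPsym sites, and sequence several that appear unchanged. The rearranged fraction is p + (1 − p)q, where p is the PCR-positive fraction and q is the rearranged fraction of sequenced negatives. Report counts and uncertainty. The existing colonies can be assessed in the same way.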